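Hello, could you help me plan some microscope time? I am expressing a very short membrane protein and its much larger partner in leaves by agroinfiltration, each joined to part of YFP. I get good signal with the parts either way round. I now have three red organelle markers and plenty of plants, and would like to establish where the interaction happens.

Book enough time to see both versions with every marker. A YFP fragment can hide a short protein's targeting information, so swapping the fragments may change which organelles light up even though both versions look healthy. Tag size will not reliably tell you which to trust.

For the first session, prepare those six mixes with every strain at OD600 0.1, and include negative and single-fluorophore samples. View living tissue three days later. Repeat twice, quantifying marker overlap for each version on its own.

Use the next session to vary the bacterial density. Be cautious about any location that emerges only as the dose rises.

Meanwhile, clone the tag onto the short protein's other end, then run the marker panel again. Bring ER and Golgi markers for unexplained signal, and examine each partner alone fused to a whole fluorescent protein.

Agreement across these conditions strengthens your assignment. If they disagree, present every pattern, test the suspected targeting signal by mutation with the far end tagged, and try to locate the untagged protein with antibodies.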